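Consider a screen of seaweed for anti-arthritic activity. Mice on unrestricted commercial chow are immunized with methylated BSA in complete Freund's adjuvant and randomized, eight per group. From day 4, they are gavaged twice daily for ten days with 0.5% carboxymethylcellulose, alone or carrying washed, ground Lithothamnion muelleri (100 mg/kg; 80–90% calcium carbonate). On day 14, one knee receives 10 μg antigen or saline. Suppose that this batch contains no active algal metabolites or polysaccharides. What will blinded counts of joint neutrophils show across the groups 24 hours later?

With no active metabolites or polysaccharides, I am left with mostly calcium carbonate, which the vehicle group does not receive. Could that alone dampen inflammation? A 25 g mouse gets 5 mg of alga daily, containing roughly 1.7 mg of calcium. Eating 3–4 g of chow at about 1% calcium already supplies roughly 30–40 mg. I would want a substantial change in intake before expecting an immune effect, and this is about 5% extra in a calcium-replete animal that regulates its absorption. Any antacid effect should likewise be small and brief.

I also consider whether repeated gavage could suppress the response through stress. It might slightly, but both groups receive the same handling and vehicle, and immunization with complete Freund's adjuvant should still support a strong response to challenge.

I therefore expect few neutrophils in saline-injected knees in either treatment group, and a large influx in antigen-injected knees at 24 hours. Counts should be similar in the alga and vehicle groups, within ordinary variation between mice, so this batch should correctly score as inactive.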